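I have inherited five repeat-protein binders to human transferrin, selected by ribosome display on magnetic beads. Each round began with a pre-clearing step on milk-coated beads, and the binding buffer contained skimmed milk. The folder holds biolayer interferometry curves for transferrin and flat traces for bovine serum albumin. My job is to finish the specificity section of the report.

What else did these binders meet during selection? Going through milk's proteins by fold as well as sequence, I find lactoferrin and some bovine transferrin, both relatives of my target. I am tempted to assume that pre-clearing dealt with them, but nobody measured that. A clone can survive depletion and still bind a milk homologue as tightly as its target. Flat albumin traces cannot exclude this, because albumin has a different fold.

Those two purified proteins therefore go first. I will load them on sensors as the human transferrin was loaded, use the same binder dilutions, and fit the same model. Albumin stays in at the top concentration to reveal stickiness, and the parent scaffold goes against everything to show whether binding was acquired.

For each clone I will report Kd(homologue)/Kd(target), reading a value near one as no discrimination. If the binders oligomerise, I will label the affinities apparent. I have no good estimate of how often depletion fails, so these titrations must decide. Poor ratios would justify changing blocker, counter-selecting with the homologue and retesting.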